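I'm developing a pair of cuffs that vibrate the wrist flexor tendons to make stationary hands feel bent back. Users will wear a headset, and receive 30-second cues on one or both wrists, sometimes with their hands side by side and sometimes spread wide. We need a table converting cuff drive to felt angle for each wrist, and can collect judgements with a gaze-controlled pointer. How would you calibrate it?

A table for each wrist assumes that two channels are perceived independently, even when they are active together and aligned. If the brain takes some of its estimate from their mismatch, the same drive will achieve less when the partner receives it too.

Calibrating one cuff at a time could therefore overpredict the bend felt during two-handed cues, especially with the hands together.

My grounds come from the elbow, where pointing to one hidden forearm doesn't exclude the other. Vibrating both biceps with the forearms parallel gives about 2–3°, or a fifth, less illusory extension than vibrating just the judged one. The loss mostly goes when the other arm is rotated outward, and probably reflects a comparison between arms. Wrists may behave differently, so don't borrow that correction.

Instead, calibrate each wrist with the other cuff on and off, and with the other forearm parallel and turned 90° outward at equal height. Keep real and virtual hands out of view, randomise at least three repeats, and let baselines recover. If the second cuff changes the felt angle more in one posture, index your table by posture and by the other cuff's state as well as by drive.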